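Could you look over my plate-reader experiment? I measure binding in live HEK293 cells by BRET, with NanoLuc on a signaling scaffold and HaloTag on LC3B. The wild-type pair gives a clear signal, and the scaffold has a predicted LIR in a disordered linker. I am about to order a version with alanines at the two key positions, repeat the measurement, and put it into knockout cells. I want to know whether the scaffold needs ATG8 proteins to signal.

The customary test of one double-alanine mutant against LC3B can certify a protein that still binds most other ATG8s and signals normally through them. Widen your plate before trusting it.

Order a second mutant lacking roughly positions −1 through +8, counting the aromatic residue as 0 and sparing any localization signal. This also removes flanking residues that may sustain binding.

Measure wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Titrate each acceptor at matched donor expression, with unfused HaloTag as background. Include LC3B F52A/L53A to check that wild type uses the LIR docking site.

Call a mutant binding-deficient only when every wild-type interaction falls strongly, with abundance, localization and turnover unchanged. Because shortening a linker can alter BRET geometry, confirm losses by pull-down.

Then test signaling with both mutants, and cross-check by depleting individual paralogs. Support for the deletion comes from just one protein, so let your panel choose. If the alanines eliminate every interaction, prefer them.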